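At pH 5.5, its optimum, a cellulose-grafting enzyme gains little from the wall-loosening protein expansin. At pH 4.5, it clearly benefits. Possibly the enzyme needs no assistance with loosening when working at its best.

Some mouse intestinal T cells yield hardly any of the signal IFN-γ with standard stimulants, but do so after exposure to IL-23. Both abilities are missed unless the test includes a particular handicap or cue.

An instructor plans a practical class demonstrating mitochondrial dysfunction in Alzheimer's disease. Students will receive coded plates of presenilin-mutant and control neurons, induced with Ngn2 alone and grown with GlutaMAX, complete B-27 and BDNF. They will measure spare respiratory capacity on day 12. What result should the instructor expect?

Only a well-supported state is sampled, so a factor that matters under strain may seem irrelevant.

| Case | Hidden property | Missing condition |
|---|---|---|
| Enzyme | Help from expansin | Less favourable pH |
| T cells | IFN-γ production | Priming |
| Neurons | Mutant vulnerability | Probably oxidative stress |

The class may well find similar capacities and decide that presenilin has no bearing on respiration.

Antioxidant-rich medium can disguise the deficit, so grow the main plates of both genotypes in 2% B-27 minus antioxidants from day 5. Outcomes vary between laboratories, so rehearse with both supplements first. Schedule the class for day 20 with Ngn2 alone, or co-induce miR-9/9* and miR-124 if it must fall on day 12.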